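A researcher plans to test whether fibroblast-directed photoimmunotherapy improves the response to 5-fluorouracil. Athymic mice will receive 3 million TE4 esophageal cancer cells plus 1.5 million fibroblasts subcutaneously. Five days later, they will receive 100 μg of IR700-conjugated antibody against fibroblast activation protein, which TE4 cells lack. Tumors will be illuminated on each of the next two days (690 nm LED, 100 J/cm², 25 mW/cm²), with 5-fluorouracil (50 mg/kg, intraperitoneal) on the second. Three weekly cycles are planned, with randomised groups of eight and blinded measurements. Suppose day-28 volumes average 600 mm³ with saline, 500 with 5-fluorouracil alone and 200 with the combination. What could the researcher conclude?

The informative comparison is the combination against 5-fluorouracil alone: 200 versus 500 mm³, a 60% reduction, whereas the drug alone gives only about 17% relative to saline. Randomisation and blinding make that large gap credible, provided the variation among mice is not extreme.

Could the illumination itself be responsible? It would have to heat the tumor substantially or excite a native photosensitizer. Although 100 J/cm² sounds large, it is delivered over about 67 minutes at 25 mW/cm², which should cause little warming in perfused tissue. Neither unpigmented TE4 cells nor 5-fluorouracil absorbs appreciably at 690 nm, so light alone is an implausible source of such a large effect. The strong absorber is IR700, attached to an antibody that binds the fibroblasts and not the cancer cells.

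The researcher could conclude that adding fibroblast-directed photoimmunotherapy substantially improves tumor control over 5-fluorouracil alone in this model. The three groups establish the benefit of the combination, without distinguishing whether the two treatments act additively or synergistically.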